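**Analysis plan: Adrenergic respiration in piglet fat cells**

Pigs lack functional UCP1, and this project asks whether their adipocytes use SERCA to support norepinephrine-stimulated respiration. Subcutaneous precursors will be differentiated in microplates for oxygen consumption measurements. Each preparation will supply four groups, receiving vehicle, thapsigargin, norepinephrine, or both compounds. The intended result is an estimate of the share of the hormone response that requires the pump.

**Measurements.** Each stimulated well will provide an untreated rate (B), a rate about an hour after thapsigargin or vehicle injection (D), and a norepinephrine peak (P). No wells will be pretreated.

**Primary outcome.** We will estimate the sensitive fraction from group means as 1 − (P − B)thapsigargin / (P − B)vehicle. Complete traces, D − B and P − D will accompany the estimate.

**Use of controls.** Thapsigargin-only wells will be displayed but will not be subtracted. The drug can increase resting respiration without adding to the peak, in which case subtraction would turn that increase into apparent inhibition. Using D as the baseline would introduce the same bias.

**Decision rule.** Dependence will be considered plausible only if P − B decreases and toxicity is excluded. A decrease in P − D alone will be reported as a baseline shift.

**Validation.** Support for this approach is limited to cultured mouse cells, so we will assume neither a shift nor a particular fraction in pigs. Parallel FCCP wells will test for a respiratory ceiling. SERCA2 knockdown and chelation with 20 μM BAPTA-AM will provide independent checks.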